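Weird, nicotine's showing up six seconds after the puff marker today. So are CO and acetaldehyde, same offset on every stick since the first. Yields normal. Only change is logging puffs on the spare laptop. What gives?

The spare laptop's clock is almost certainly about six seconds behind the analyser's, so the puff markers are stamped early. Nicotine sticking in the line would lag more than CO and acetaldehyde, whereas an identical, constant shift with normal yields points to timekeeping. Your measurements should be fine.

Put the two clocks side by side with seconds showing, and go by what you see:

- If they differ by six seconds, you have your answer. Record the exact difference before changing anything, then sync both machines to the same time source between runs. If they're offline, set the laptop by hand to match the analyser.

- If they agree, compare the logging settings with those on the usual laptop. The spare may lack your normal transport delay correction, or mark the start of the machine cycle rather than the puff itself. Copy the usual configuration across and check it with one puff.

If neither shows anything, run one stick with the usual laptop. Only if the lag survives that swap is it worth checking the sample flow and line volume.

For today's data, add six seconds to the marker times, keep the original files and note the correction. Check the alignment on the first and last sticks, and reintegrate if your per-puff windows are tied to the markers. There's no need to repeat the runs.

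If the spare gets regular use, feed the puff trigger into a free analyser input, if it has one, so that everything shares a clock.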